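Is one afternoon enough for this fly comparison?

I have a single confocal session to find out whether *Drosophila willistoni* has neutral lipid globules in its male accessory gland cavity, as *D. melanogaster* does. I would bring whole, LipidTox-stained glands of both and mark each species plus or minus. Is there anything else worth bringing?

Bring glands of both species that you punctured before staining. LipidTox gives little globule signal in whole *D. willistoni* glands but stains the globules in opened ones, so your plan invites a false minus.

Also prepare separate opened glands with LysoTracker Deep Red, to cross-check any LipidTox negative. At the microscope, confirm by transmitted light that the contents remain. A minus requires retained contents dark with both dyes and a bright *D. melanogaster* control. Leave lesser negatives as unknown, and give a plus if LipidTox reveals globules after opening.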